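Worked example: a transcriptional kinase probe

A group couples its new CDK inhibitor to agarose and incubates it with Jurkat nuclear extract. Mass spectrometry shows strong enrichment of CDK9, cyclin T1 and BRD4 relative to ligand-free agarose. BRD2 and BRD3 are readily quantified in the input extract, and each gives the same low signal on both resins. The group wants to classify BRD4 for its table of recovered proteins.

Lists like this arise because an immobilized inhibitor retains both the proteins it touches and the complexes attached to them. BRD4 binds CDK9-cyclin T through a C-terminal motif, so it can arrive with the kinase.

That explanation becomes doubtful when BRD2, BRD3 and BRD4 are enriched together, as they are on VI16743 and several unrelated kinase ligands. BRD2 and BRD3 lack the motif, so their recovery points toward the ligand occupying bromodomain pockets. All three then count as putative direct binders, even with CDK9 present.

Here, however, BRD2 and BRD3 were available in the extract and easy to measure, yet neither rose above background. Only the family member equipped to bind CDK9-cyclin T was enriched, and both of those partners accompanied it. The ordinary interpretation fits.

The group should enter CDK9 as the expected target, cyclin T1 and BRD4 as probable kinase partners, and BRD2 and BRD3 as background. If firmer support is needed later, a dose series of a selective CDK9 inhibitor should remove BRD4 in parallel with the kinase.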